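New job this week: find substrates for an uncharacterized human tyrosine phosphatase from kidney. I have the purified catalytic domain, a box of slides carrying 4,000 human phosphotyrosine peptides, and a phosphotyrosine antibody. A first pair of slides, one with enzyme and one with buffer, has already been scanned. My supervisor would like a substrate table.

The standard move is to calculate 1 − (enzyme signal / buffer signal) and accept everything above a cutoff. That would count peptides hidden by bound protein, or altered by a contaminant, along with those my enzyme dephosphorylated. I know of no general false-positive rate, so I have to check this preparation myself.

I'll repeat the run with an equal concentration of the catalytic cysteine mutant. Its hits cannot reflect normal turnover, although some may be trapped substrates, so I won't simply subtract them. Adding 100 µM orthovanadate, or separately 600 µM soluble phosphopeptide, should preserve signal, but either could also prevent binding.

That is why I need to look for masking directly. One treated slide gets an antibody against the enzyme. Another, with its buffer control, gets 20 minutes each in 6 M and 3 M urea, then water, before staining. Returning signal means the phosphate never left.

The deciding test is an HPLC time course with soluble top hits, a random non-hit and a known substrate. Peptides enter my table as confirmed only when I see product.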